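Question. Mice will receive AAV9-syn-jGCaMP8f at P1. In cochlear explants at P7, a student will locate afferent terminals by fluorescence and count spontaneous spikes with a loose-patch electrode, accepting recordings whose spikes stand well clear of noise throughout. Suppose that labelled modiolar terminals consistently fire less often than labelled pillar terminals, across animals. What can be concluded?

Model answer. Low counts from small, recently labelled structures can reflect faintness, since events carried by few photons are easily missed. This probably underlies the roughly tenfold shortfall in imaged transients with neonatal viral jGCaMP8f, which makes transgenic GCaMP6 the choice for baseline imaging.

That error requires events to be detected through the indicator's light. Here fluorescence only guides the pipette, and the electrode does the counting. A dim terminal's spikes are registered just as a bright one's are.

The ordinary reading therefore holds: among labelled terminals in these explants, those on the modiolar side fire less often. No transgenic repeat is needed. The student should divide spike counts by recording time and report the difference between sides, using animals as the replicates.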